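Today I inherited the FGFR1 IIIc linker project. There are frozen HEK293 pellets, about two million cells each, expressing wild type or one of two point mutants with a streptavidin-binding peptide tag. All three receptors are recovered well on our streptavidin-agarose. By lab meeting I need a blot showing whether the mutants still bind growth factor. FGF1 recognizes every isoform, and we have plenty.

The resin should decide my ligand. FGF1 can cling to streptavidin-agarose without any receptor present, and boiling would put that ligand into the same band as the specifically bound protein. If background equaled the true wild-type signal, a dead mutant would look half active. I will order FGF2. It is more basic, but charge is a poor predictor here.

I will capture receptor from cleared lysate for an hour at 4°C, rinse with lysis buffer and PBS, then add 5 µg FGF2 for another cold hour. Heparin is unnecessary. Next come washes in lysis buffer with 0.3% Nonidet P-40, then PBS, before Laemmli elution and blotting for both proteins.

An equal volume of empty beads must go through the same ligand incubation and washes. This recipe has had little testing, so I want that lane much fainter than wild type before proceeding. Then I can subtract it from each FGF2 band and divide by captured FGFR1. If the mutants look normal, I will lower the dose to check for saturation.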